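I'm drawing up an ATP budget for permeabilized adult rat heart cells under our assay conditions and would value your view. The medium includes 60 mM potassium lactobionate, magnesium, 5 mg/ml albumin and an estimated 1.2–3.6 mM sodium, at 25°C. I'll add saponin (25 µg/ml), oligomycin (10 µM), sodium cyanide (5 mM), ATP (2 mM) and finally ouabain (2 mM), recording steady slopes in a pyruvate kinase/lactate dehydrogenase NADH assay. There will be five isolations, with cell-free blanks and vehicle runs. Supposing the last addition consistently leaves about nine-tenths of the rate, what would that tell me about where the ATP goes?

With oligomycin and cyanide blocking mitochondrial ATP turnover and respiratory NADH oxidation, I'd take the blank-corrected slope as ADP production by the remaining enzymes. The ouabain step then assigns about a tenth to the sodium pump, provided inhibition is nearly complete.

That makes me pause, because the rat's main cardiac isoform is ouabain-resistant, and potassium opposes binding. Still, half-inhibition takes roughly 50 µM, perhaps a few hundred in high potassium, so 2 mM should block about 85–98%. A measured 10% would then represent a true 10–12%. For the pump to account for even a third of the rate, inhibition would have to be only 30%, which seems implausible at this dose once slopes are steady.

I also wonder how hard the pump is being driven. Unless your estimate already includes later additions, sodium cyanide raises sodium from 1.2–3.6 mM to about 6–9 mM, and disodium ATP would add another 4 mM. Half-activation takes roughly 10–20 mM, with potassium competing, so the pump should be working but well below capacity. That matters for extrapolation, but you're asking about these assay conditions, and sodium is the same before and after ouabain. I'd simply report the final concentration with the result.

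I'd conclude that the Na/K-ATPase uses about a tenth of the ATP consumed in this preparation, and that about nine-tenths goes through other, oligomycin-insensitive routes. Myosin, SERCA to the extent that free calcium permits, and other ATPases are candidates, but this step doesn't divide the remainder among them. You can enter roughly 10% for the pump in your assay budget, without treating that as its maximal capacity or its share in an intact, beating cell.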